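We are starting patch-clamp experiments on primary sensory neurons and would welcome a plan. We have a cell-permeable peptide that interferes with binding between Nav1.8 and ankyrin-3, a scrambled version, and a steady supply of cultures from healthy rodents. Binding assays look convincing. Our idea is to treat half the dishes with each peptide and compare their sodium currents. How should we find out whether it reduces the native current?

The essential addition is to activate cAMP signaling between peptide treatment and recording. Protein kinase A probably sends extra channels to the membrane, where ankyrin protects them from removal. Without that stimulus, a working peptide looks inactive, and patching more cells is unlikely to help.

Pretreat for 24 hours at a dose that stimulated neurons tolerate. Move coverslips one at a time into 250 µM 8-Br-cAMP for 30 minutes at 37°C, then record promptly, alternating treatments. Put most cells in the stimulated groups, leaving a few of each treatment unstimulated.

Patch neurons below 30 µm in sodium-isolating solutions containing 500 nM tetrodotoxin, with 60–80% series resistance compensation. From −70 mV, deliver 100 ms steps between −60 and +60 mV in 10 mV increments. Divide peak current density by its driving force to obtain conductance. Budget 16 × (SD/difference)² cells per main group.

This approach rests on little published work, so first establish that stimulation increases conductance in your scrambled controls. Then accept activity if the culture-adjusted confidence interval shows a decrease relative to stimulated scramble.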